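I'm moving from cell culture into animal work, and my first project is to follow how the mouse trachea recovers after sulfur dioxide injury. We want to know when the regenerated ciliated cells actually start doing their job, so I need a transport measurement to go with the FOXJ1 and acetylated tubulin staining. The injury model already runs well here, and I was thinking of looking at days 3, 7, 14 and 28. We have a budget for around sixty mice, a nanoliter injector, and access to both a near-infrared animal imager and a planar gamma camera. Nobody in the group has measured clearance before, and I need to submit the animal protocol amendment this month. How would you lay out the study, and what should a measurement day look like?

I'd use terminal cohorts and measure transport immediately after euthanasia, with matching histology. Cilia keep beating after death, whereas in live mice expiratory airflow can move tracer without cilia and make recovery look early. You can't subtract that as a baseline, because airflow contributes little once cilia work.

Allow twelve mice for a pilot and losses, then eight injured and four air-exposed mice per time point, balanced by sex. Cilia generally reappear during the second week or slightly earlier, so request the option of day 10, and check group sizes against pilot variability.

Use the gamma camera if it has a pinhole collimator, since the trachea is only about a centimeter long. Otherwise, pilot near-infrared particles through the depilated neck. List both in the amendment, along with intubation, live pilot scans and ex vivo bead tracking as a fallback, and contact radiation safety now.

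On the day, alternate groups and plan on six to eight mice. Euthanize each by ketamine/xylazine overdose, confirm death, and keep it horizontal and at 37°C. Immediately, with consistent timing, deliver 50 to 100 nL of concentrated technetium-99m sulfur colloid just above the carina through a fine oral catheter. Collect 30-second frames for 15 minutes, and measure how fast the center of activity moves toward the larynx over roughly the first five. Then fix the trachea, preferably as a whole mount, because bare patches can stall transport.

Practice delivery with dye on cadavers first. The airflow effect may not hold in every setup, so pilot day 3 and air-exposed mice, some breathing under ketamine/xylazine (about 100/10 mg/kg) and some euthanized. After death, controls should clear near their live rate and day 3 mice hardly at all.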